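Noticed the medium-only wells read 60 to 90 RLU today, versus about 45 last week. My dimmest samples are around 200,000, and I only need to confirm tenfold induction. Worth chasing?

No, it isn't worth chasing. Even 90 RLU is less than 0.05% of your dimmest sample, so it makes no practical difference to a tenfold induction. Blanks that low commonly wander by a few tens of counts with detector noise, plate afterglow or a little light from nearby wells.

Subtract today's average blank as usual and carry on. I'd only look again if the blanks climbed into the thousands, in which case try fresh medium and substrate in a clean plate.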